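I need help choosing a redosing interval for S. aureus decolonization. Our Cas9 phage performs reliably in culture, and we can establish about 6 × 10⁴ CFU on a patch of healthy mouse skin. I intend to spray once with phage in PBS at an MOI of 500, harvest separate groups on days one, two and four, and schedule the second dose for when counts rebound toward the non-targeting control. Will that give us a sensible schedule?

Colony counts fall only after the bacteria have made Cas9 and its guide from the delivered DNA, and that route to killing takes hours. Sprayed PBS is gone from skin in some 15 minutes, which probably interrupts expression. You could see no dip at all, mistake that for rapid regrowth, and choose frequent doses that each do nothing. Establish an initial kill under moist conditions first.

1. Replace the spray with a sterile aqueous hydrogel containing no antimicrobial ingredients. Verify that it harms neither phage nor bacteria.
2. Set the dose as MOI × CFU at treatment. Yours is 3 × 10⁷ particles, supplied by 10 µL at 3 × 10⁹ particles/mL.
3. Stir this gently into around 40 µL of gel just before application. Prepare non-targeting and gel-only controls the same way, as a damp surface may itself affect regrowth.
4. Cover the full colonized area of each anesthetized mouse using a positive-displacement pipette. Keep the layer wet, and recover animals singly in bedding-free cages.
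5. Before the time course, confirm that wetness outlasts your culture killing time. If evaporation or grooming cuts it short, give every group extra gel or a non-absorbent dressing, and include bacteria from the dressing at harvest.
6. At each harvest, compute the reduction as mean log₁₀ CFU in non-targeting gel minus mean log₁₀ CFU in targeting gel. Add both phages in PBS on day one to learn whether the vehicle makes a difference.

Once you see a clear reduction, the time when it starts shrinking gives you a candidate interval to test. If none appears, examine hydration before increasing the MOI.

The evidence for gel is narrow, and improved retention could account for some of its benefit. It concerns treatment within hours of colonization, so confirm separately that a later dose still kills.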